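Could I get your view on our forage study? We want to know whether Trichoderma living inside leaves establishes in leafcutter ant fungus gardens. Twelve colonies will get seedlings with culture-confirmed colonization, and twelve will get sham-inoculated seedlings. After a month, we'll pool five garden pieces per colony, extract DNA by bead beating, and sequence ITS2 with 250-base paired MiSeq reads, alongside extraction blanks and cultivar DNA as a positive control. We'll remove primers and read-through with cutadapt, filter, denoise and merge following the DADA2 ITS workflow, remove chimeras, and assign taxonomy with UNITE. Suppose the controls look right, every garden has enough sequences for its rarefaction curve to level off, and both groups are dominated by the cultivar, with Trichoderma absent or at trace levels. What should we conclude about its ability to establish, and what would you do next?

That result would show that Trichoderma is rare in your final sequence table, which may not mean it is rare in the gardens. An established population has to be sampled, lysed, amplified and then retained by the pipeline. Your blanks and cultivar control never show Trichoderma completing that journey, and a level rarefaction curve says nothing about sequences discarded beforehand.

Several possible losses seem unlikely. Bead beating should open its hyphae, its ITS2 is short enough for your reads to merge with the usual primers, and cutadapt handles read-through. Five pieces could miss a small patch, but would hardly miss widespread growth in all twelve colonies. Cultivar DNA will dilute the signal, although that mainly threatens very small populations.

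The risk I take most seriously is selective loss. Trichoderma ITS2 is GC-rich, with runs of C that can impair amplification and lower read quality. The workflow's expected-error filter could then reject its reads, or quality truncation could leave them too short to merge, while cultivar reads pass. Overall retention would still look excellent. I can't tell whether this happens with your strain, but it would produce exactly the result you describe, even in colonized gardens.

I would conclude nothing about establishment yet. Search the raw forward and reverse reads for your strain's ITS2, allowing mismatches, and follow the matches through filtering and merging. If they disappear disproportionately, reanalyze both groups using forward reads trimmed before the quality drop. If they are scarce from the start, spike sham garden material with a dilution series of your strain's conidia and run it through the whole procedure. Recovering small spikes would let you say that Trichoderma did not establish above that level in the sampled garden after a month.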